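A model with one part wrongly fixed makes up the difference in the parts that can move. Resting brain scans, for example, are decomposed into a chosen number of networks. Choosing few gives denser connections that agree less between people, probably because distinct signals are forced to share a time course.

Likewise, NMR analyses of binding often assume that signals from free and bound protein decay equally fast. If the bound signal decays faster, the fit compensates with less bound protein, and binding looks too weak. In both cases, a simplification resurfaces as a finding.

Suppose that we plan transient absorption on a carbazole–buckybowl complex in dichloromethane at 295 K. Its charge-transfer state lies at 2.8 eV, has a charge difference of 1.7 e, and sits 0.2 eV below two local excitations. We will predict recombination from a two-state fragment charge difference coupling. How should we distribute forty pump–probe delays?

The schedule rests on a state count, fixed like the number of networks. The coupling, like the bound population, takes up the error. Mixing with local excitations probably adds a spurious off-diagonal charge difference, which the gap multiplies. Since rates follow the coupling squared, our delays could end before any appreciable decay.

A remote ground state therefore does not justify pairwise treatment. Recombination couplings can be 30 to 100 times too high even at this purity, although separation couplings change about threefold at most. Not every laboratory finds this, so check.

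The NMR fit is rescued by an independent titration, but here we enlarge the model. Diagonalize the charge-difference matrix over the ground and all low-lying excited states. Transform the Hamiltonian, rediagonalize within the neutral and charge-transfer blocks, and take the elements between them. Add states until these settle, then space the delays logarithmically to cover both the pairwise and converged lifetimes.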